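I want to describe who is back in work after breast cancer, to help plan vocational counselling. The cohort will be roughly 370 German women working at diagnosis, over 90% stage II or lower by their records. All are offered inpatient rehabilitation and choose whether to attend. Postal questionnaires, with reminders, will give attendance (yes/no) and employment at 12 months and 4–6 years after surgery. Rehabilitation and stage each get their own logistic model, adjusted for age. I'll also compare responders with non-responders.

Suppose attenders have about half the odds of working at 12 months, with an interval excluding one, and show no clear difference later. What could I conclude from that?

If this result misled me, I would first suspect the choice to attend. Women with more advanced disease may choose rehabilitation more often, and an age-adjusted model would not reveal that. But with over 90% at stage II or lower, stage would need strong links to both attendance and employment to halve the odds alone. Chemotherapy, fatigue and job demands could contribute more. Still, the aim is to describe who is working, and attenders are less often working whatever brought them to rehabilitation. That selection would matter if I claimed an effect of rehabilitation.

Could non-response create the association? Similar baseline characteristics would not exclude it, but response would have to depend on employment quite differently in attenders and non-attenders. A twofold distortion seems unlikely.

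I would conclude that, at a given age, attenders have about half the odds of working at 12 months, which is not half the probability. No clear difference remains among respondents at 4–6 years, although that does not prove equality. Attenders are therefore a sensible, readily reached group for vocational counselling during rehabilitation and the first year. The description stands, without showing whether rehabilitation helps or hinders return to work.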